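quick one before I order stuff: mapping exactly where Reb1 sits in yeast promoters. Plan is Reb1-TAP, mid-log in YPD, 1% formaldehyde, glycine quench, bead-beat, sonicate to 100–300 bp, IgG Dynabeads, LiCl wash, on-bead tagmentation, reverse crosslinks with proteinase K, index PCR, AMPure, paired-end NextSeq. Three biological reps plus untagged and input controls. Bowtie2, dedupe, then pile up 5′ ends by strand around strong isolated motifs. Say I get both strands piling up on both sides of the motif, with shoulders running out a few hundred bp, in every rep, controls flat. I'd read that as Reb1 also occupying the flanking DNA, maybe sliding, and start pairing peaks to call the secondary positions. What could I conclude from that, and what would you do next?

Let's draw one sonicated fragment with Reb1 crosslinked at its motif, and ask what creates the read ends. In this protocol they are Tn5 insertion sites. Tn5 can insert into accessible DNA on either side of the protein, and the resulting library molecule need not span the motif. Tagmented pieces can stay associated on the bead until we strip the proteins, so either flank can supply reads on both strands. With fragments of 100 to 300 bp, one stationary Reb1 could give us shoulders extending a few hundred bases.

Pairing opposite-strand peaks makes sense when an exonuclease has digested up to a crosslinked protein, leaving ends that mark its borders. We have no such step here. Peaks in the flanks could instead reflect Tn5 sequence preference and the accessible DNA between Reb1 and neighboring nucleosomes, so pairing them risks inventing binding sites.

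Do the flat controls rescue the reading? The untagged sample lacks enriched Reb1 fragments, and input has not been selected around the motif. Neither contains the concentrated flanking DNA that comes down simply because it is attached to a bound site. They support specific enrichment, but cannot tell us which part of the fragment Reb1 touched. Replicates would reproduce the same geometry. PCR duplication and nearby motifs are lesser worries, since we deduplicate and select isolated sites.

I would conclude only that Reb1 is enriched around those motifs, and I am very confident that this pattern alone cannot establish flanking occupancy or sliding. Before ordering, I would make one change: replace tagmentation with ligation-based ChIP-exo, including lambda exonuclease digestion, and map only the read that marks the exonuclease stop. A fixed site should give tight borders, mainly forward-strand upstream and reverse-strand downstream. If the shoulders collapse, they most likely came from library preparation. If distinct flanking pairs persist, they become candidates for additional contacts, though crosslinks to neighboring proteins could explain them, and a static map still would not demonstrate sliding.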